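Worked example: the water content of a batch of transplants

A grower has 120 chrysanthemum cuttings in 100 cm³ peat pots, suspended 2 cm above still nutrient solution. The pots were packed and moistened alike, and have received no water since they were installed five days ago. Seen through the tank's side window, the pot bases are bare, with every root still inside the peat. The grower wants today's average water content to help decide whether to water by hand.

The usual approach is to dry a random sample of pots and report the mean, which can mislead if some pots have a water supply that others lack. That happens when roots reach the solution and cling together. A bundle of only three can wick across a 1–2 cm gap and keep peat above 70% water by volume, so a formerly dry pot becomes very wet while its unconnected neighbour stays dry. Such a batch has to be sampled by root class.

Here, however, every root is still inside the peat. Nothing spans the gap, so the pots form one population and the ordinary method is right.

1. Note the date, gap and pot height, and record that no roots have emerged.
2. Choose about ten pots at random from across the tank, so that the sample does not favour the easily reached edges.
3. Remove each cutting, return any adhering peat, and weigh the peat at once in a tared tin, before it loses water.
4. Oven-dry it to constant mass, cool it in a desiccator, and weigh it again.
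5. Calculate percent water by volume as 100 × grams lost / pot volume in cubic centimetres. For these pots, each gram lost represents one percentage point.
6. Report the mean, standard deviation and number of pots, and compare the mean with the grower's normal threshold for watering.

The grower can reasonably expect the peat to have lost water since installation, and to go on losing it through evaporation and uptake by the cuttings. If the mean is below the threshold, the batch should be watered. There is no reason to divide the sample or to allow for any liquid rising from the tank. The result describes the batch today, and the pot bases should be viewed again before any later measurement.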